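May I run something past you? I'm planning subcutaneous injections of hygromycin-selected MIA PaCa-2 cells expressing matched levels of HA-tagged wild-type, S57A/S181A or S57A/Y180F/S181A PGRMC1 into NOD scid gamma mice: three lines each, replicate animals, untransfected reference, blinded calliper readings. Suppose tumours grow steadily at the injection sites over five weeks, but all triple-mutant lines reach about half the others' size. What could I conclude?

I first want to be sure what the callipers are measuring. Could the lumps be mouse tissue? NOD scid gamma mice accept MIA PaCa-2 cells readily, and spontaneous tumours appearing exactly at the injection sites within five weeks are very improbable. An injection reaction should subside, whereas these masses grow steadily. They will contain mouse vessels and stroma, but for that alone to halve their size, host tissue would have to make up at least half of the other tumours and largely vanish from every triple mutant. I find that unlikely.

Next I wonder about slow-growing lines picked by chance during selection. With one line per construct that would worry me, but provided these were independently derived, all three triple mutants falling below the other six lines and the untransfected reference is hard to blame on integration sites. Matched expression and shared selection also argue against protein dose or hygromycin.

I would conclude that S57A/Y180F/S181A PGRMC1 reduces subcutaneous growth of these cells, giving tumours about half the size at five weeks while still allowing them to form. Since the double mutant grows like wild type, the difference comes from adding Y180F, which implicates tyrosine 180 in that background. I could not yet say that Y180F alone is sufficient, which needs the single mutant, or that lost phosphorylation is responsible, since the substitution could also alter folding or binding. Size alone also leaves open whether the cells establish less well, divide more slowly or die more often.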